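A hasty reader would conclude that plasmin does not cut annexin A2 on endothelial cells grown in serum, since inhibiting it leaves the clipped protein on the blot. In fact, a second protease makes a fragment of nearly the same size, and protection requires inhibiting both.

Hang time can deceive too. Neurologically impaired mice may cling to an inverted grid as long as healthy ones, probably by keeping still and anchoring their hind paws and tails. In each case, the endpoint conceals which means achieved it.

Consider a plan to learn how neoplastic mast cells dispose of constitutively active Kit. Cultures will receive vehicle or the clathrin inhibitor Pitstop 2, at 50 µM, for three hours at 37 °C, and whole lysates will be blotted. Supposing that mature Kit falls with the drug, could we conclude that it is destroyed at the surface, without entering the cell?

That inference treats one blocked pathway as the only pathway, although another could reach the same end. Clathrin is the counterpart of plasmin or normal grip, while raft-dependent uptake matches the second protease or the tail. Destruction inside the cell could thus be wrongly assigned to its surface.

Blocking clathrin alone can fail to keep mutant Kit outside, apparently diverting it into a raft route that degrades it faster. Findings differ among laboratories, so compare vehicle, 50 µM Pitstop 2, 1 µg/mL of the raft disruptor filipin, and both together for three hours. Stain for Kit and normalise its mature 160 kDa band to a loading control. If diversion explains the loss, the combination should preserve that band and leave Kit at the membrane.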